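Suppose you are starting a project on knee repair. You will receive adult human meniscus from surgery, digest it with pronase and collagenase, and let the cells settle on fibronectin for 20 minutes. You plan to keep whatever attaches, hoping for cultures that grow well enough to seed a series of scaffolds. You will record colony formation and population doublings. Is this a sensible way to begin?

It is, and the thing to notice is where the cells come from.

You may remember that this same step disappoints with adult human nasal septum. There, about half of the fresh digest sticks, which is hardly a rare progenitor population, and the attached cells have no detectable edge over unsorted ones in early growth or in glycosaminoglycan content in unsupplemented alginate. Laboratories get differing results, so someone working on septum should start with unsorted cells and test selection against them before adopting it.

But our tissue is meniscus. For meniscal cells, as for articular ones, fibronectin selection can improve growth or matrix production, and growth is just what we are after. So let us go through the ordinary procedure.

First, coat your dishes with fibronectin ahead of time, so that they are ready when the digestion finishes.

Second, strain the digest, wash out the enzymes and count the viable cells. You want a suspension of single cells, because a clump can later pass for a colony.

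Third, plate a known number, sparsely enough for colonies to stay apart, and incubate at 37 °C for 20 minutes. Time each dish separately, since a longer wait lets more cells attach.

Fourth, draw off the medium with the floating cells, rinse gently and add growth medium. Count the cells that remain before they begin dividing.

Fifth, let colonies develop and score them using a size threshold you have fixed beforehand. Divide the number of colonies by the number of cells that attached, and multiply by 100. That is the colony-forming efficiency of your attached population.

Finally, expand the cultures. At each passage, the number of doublings is the base-two logarithm of cells harvested divided by cells seeded.

For this knee project, then, go ahead with the selection as planned.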